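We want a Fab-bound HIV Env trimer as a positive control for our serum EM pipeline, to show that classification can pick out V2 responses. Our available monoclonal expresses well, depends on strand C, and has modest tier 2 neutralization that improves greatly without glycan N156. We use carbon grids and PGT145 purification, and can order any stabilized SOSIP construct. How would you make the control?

Your control depends on one epitope being on show in a multi-subunit protein. Binding reports only what is exposed, so an abundant target can look scarce. Mouse TMC1 is a nice example: it reaches the cell surface but hardly reacts with a surface label, probably because the reactive groups are sheltered.

For your Fab, the shelter would be the other protomers of a closed trimer. You could get Fab only on isolated protomers, and conclude either that the software misses complexes or that the antibody splits them.

The N156 effect suggests that it needs an occluded-open trimer, with the protomers rotated apart at the apex yet still associated. I'd order N156Q with N160 and the remaining stabilization retained. CH505 with a chimeric gp41, E64K and A316W is a sensible start, though experience covers very few Fabs.

Check PGT145 binding before committing the prep, since some N156 mutants bind poorly and produce more non-native particles. Put the trimer alone on a grid to confirm that it's intact. Then try 10 µg plus 36 µg of Fab in 100 µL, overnight at 22°C, and adopt it as your control once you see bound trimers in class averages.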